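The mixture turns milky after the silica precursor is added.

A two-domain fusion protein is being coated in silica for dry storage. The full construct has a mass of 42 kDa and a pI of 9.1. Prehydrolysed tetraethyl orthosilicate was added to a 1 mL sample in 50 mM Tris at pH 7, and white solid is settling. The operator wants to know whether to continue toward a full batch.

Growing silica is negatively charged, and capture probably depends on its attraction to the protein as a whole. Acidic or near-neutral constructs can therefore yield no filterable powder in Tris, and those call for 50 mM glycine at pH 7.4. This construct has a pI of 9.1, so continue in Tris. At one hour, centrifuge at 14,500 × g and wash with water. Confirm that the supernatant and wash contain little of the input protein, then scale up, filter and dry as usual.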